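Accelerating one step of a process can lower the output of the whole. Consider loading doxorubicin into niosomes, small surfactant vesicles that accumulate the drug using an ammonium sulfate gradient. Heating ought to speed entry, yet less drug is retained than at room temperature, probably because the gradient leaks away. Whenever success depends on a second, limited resource, a gentler setting is worth trying.

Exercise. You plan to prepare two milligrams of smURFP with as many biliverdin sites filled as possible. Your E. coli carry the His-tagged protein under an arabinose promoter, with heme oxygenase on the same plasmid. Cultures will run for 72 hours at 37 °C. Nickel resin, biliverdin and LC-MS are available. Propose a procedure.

Solution. The setting left open controls how hard one step is driven, and raising it can exhaust what another step needs. Arabinose is analogous to temperature, and cellular biliverdin to the gradient, although it is probably outstripped instead of leaking away. Inducing at 0.02% gives fluorescent material in which some 80% of chains are nevertheless empty.

Expression level determines occupancy, and both sites in the dimer can be filled. Induce at 0.002%, with a 0.02% culture for comparison, and expect the weaker dose to load the large majority of chains. Because the missing resource can also be supplied afterwards, shake this protein at 40 µM with 400 µM biliverdin in PBS plus 10% fetal bovine serum for 24 hours at 37 °C. Remove serum and free pigment on nickel resin. Run denaturing LC-MS before and after the incubation, calculating holo/(apo + holo) from the two peaks 583 Da apart. The final spectrum should show almost entirely the heavier form.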